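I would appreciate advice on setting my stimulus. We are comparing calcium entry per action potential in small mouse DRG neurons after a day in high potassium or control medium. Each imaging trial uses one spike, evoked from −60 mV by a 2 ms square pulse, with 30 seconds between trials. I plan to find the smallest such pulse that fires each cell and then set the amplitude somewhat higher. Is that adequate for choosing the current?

Your trials each need just one spike from a brief, abrupt pulse, and you are calibrating with that same pulse. Your plan is sound.

Square pulses can mislead when their threshold is used to judge overall excitability after prolonged depolarization. A cell may fire at onset yet fail during slow or sustained input, when sodium channels have time to inactivate. Your experiment asks for neither kind of firing, so ramps and long steps would not help you choose the current.

Hold at −60 mV and increase the 2 ms pulse until it evokes a spike consistently. Set the working amplitude modestly above that, perhaps by 20 to 50 percent, using the same rule in both groups. Keep the 30 second interval, and record voltage during imaging to confirm that every trial contains exactly one action potential. Match the time since washout across groups.

Save the spike waveforms as well. Prolonged depolarization can narrow the action potential, and spike width matters when you interpret a difference in calcium entry.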